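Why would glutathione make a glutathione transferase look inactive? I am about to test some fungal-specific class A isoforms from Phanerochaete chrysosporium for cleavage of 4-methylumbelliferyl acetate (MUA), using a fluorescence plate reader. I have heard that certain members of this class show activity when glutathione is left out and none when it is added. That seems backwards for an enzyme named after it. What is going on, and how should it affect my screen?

The signal in these wells has two sources: the enzymes slowly cleave MUA even without glutathione, and glutathione cleaves MUA even without enzyme. Adding it can therefore change both the enzyme's rate and the background. Among class A enzymes from your fungus and Coprinus cinereus, 5 mM glutathione accelerates some isoforms and leaves others undetectable.

The probable explanation for the loss is that MUA binds at a site overlapping the glutathione site. However, a weak signal buried under a higher background would look similar. Either way, a screen scored only with glutathione misses active enzymes, so do this:

1. Put 2 µM enzyme and 200 µM MUA in 200 µL of 30 mM Tris-HCl, pH 8.0, both without glutathione and with 5 mM.
2. Prepare a separate enzyme-free blank for each condition.
3. Read each minute for an hour, exciting at 355 nm and detecting at 460 nm. Without glutathione, expect only a few to about twenty turnovers per hour.
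4. Subtract the matching blank from each initial rate. Dilute any isoform that uses up the MUA within minutes.

To investigate an isoform that disappears, run it beside a mock purification and plain buffer at 0, 0.1, 0.5, 1 and 5 mM glutathione, keeping MUA at 200 µM. A glutathione-free rate above both controls supports real activity, whereas an equal rate in the mock points to host esterase. If the net rate falls while still distinguishable from its blank, the suppression is real, though this does not establish its cause. If the net rate holds steady while the blank climbs over it, you have masking.

You need not settle the mechanism to finish your screen. Accept a rate clearly above the matching blank in either condition, and reject an isoform only if it fails in both.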